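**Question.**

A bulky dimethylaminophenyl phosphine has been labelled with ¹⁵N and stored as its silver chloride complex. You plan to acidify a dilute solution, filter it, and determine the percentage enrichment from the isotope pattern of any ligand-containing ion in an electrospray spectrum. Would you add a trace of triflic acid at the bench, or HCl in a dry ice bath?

**Model answer.** Acidifying a labile complex can dismantle it, particularly when the metal has an insoluble salt to escape into. Here triflic acid may well give AgCl and a phosphonium ion, whereas cold HCl tends to preserve the Ag–P bond, probably by forming a soluble chloroargentate.

That difference matters when the measurement depends on where the proton sits or whether silver remains. Enrichment depends on neither. The nitrogen stays in the ligand, and the protonated ligand has the same formula whichever atom carries the proton.

Use the trace of triflic acid at the bench. Filter, record the protonated ligand's isotope pattern, and fit it with the usual correction for natural ¹³C.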